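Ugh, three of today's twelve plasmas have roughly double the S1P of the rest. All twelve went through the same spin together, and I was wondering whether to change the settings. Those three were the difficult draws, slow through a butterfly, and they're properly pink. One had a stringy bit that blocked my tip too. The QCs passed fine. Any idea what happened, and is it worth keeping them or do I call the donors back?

Those three almost certainly picked up S1P during the draw, so I would call the donors back and leave the spin alone. Pink plasma means haemolysis, and red cells are rich in S1P. The stringy bit was probably fibrin, meaning that sample had begun to clot and its platelets had released S1P too. Slow draws encourage platelet activation, so the other two may have both problems. The nine normal samples argue against the centrifuge, and the QCs only show that the assay worked.

Exclude the three S1P values, recording visible haemolysis or clotting as the reason, and apply that rule to all study samples regardless of their result. Respinning will not remove S1P already released, and a haemoglobin correction would be unreliable. Keep the flagged aliquots for any analytes that tolerate haemolysis. If you want documentation, compare absorbance at 414 nm across all twelve, which will also pick up milder haemolysis in the other nine.

For the redraws, have the donors warm and well hydrated, and use a good antecubital vein with a 21 gauge needle and the tourniquet on for under a minute. A butterfly is fine if it flows freely, but draw a discard tube first so that air in the tubing does not cause underfilling. Fill to the mark, invert gently straight away, and spin with the same timing and settings as the others. Match the original time of day and fasting state too. If flow stalls, start again at another site rather than pulling harder on a syringe.

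If someone cannot return, treat their value as missing and show a sensitivity analysis with it included. Check whether the difficult draws all came from one study group, since that could bias the comparison.

At the repeat visit, take a spare tube and spin it before the donor leaves, if they can wait. You can then check for colour and clots while another attempt is still easy.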